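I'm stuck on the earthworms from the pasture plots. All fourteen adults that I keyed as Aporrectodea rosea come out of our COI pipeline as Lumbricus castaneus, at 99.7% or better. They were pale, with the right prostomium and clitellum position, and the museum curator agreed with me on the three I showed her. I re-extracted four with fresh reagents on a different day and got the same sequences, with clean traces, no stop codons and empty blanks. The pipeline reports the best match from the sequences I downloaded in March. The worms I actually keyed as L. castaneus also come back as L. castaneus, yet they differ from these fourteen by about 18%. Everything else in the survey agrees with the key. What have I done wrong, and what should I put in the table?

Probably nothing. Your download most likely contains an A. rosea sequence mislabelled as L. castaneus. The 18% gap separates your two groups clearly, and a best match pipeline simply repeats the label, however high the identity.

- Find the accession those fourteen match and check its voucher and source, even if it is a complete mitogenome. See whether your download includes any A. rosea COI to compete with it.
- Search current BOLD and GenBank, reading beyond the top hit, and build a quick tree of your exact barcode region with that record, your worms and independently vouchered examples of both species. Include several A. rosea lineages, since it is a species complex.
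- If that record falls within A. rosea, exclude it, add reliable references and rerun.

Enter them as Aporrectodea rosea, footnoting the conflicting accession and the curator's confirmation of three. If the tree is inconclusive, keep the name and mark it as identified by morphology.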